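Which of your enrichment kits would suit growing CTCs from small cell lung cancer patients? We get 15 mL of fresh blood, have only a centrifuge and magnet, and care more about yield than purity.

I don't sell kits, but I'd choose STEMCELL's RosetteSep CTC Enrichment Cocktail Containing Anti-CD36. It needs only a centrifuge and leaves tumor cells unlabeled, regardless of EpCAM expression. Avoid the anti-CD56 version, because small cell tumors usually express CD56.

Process within a few hours. Typically you add 50 microliters per mL of blood, incubate for 20 minutes, dilute 1:1 with PBS containing 2% serum, layer over density medium and spin at 1,200 g for 20 minutes with the brake off. Confirm against the insert, and collect the interface generously.

RosetteSep CD45 depletion is a good alternative, while magnetic CD45 depletion suits samples already separated from their red cells. All three target CD45, which some CTCs carry. Losses in small cell cancer are uncertain, so if yields are poor, compare with an aliquot separated on density medium alone.

Culture in a small volume of HITES medium, and keep the floating aggregates when feeding, as those are often your tumor cells.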